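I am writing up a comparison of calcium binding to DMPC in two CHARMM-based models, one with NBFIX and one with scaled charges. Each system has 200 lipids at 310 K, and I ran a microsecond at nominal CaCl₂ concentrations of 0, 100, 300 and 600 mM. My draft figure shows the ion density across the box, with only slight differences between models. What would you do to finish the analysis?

I would make a binding isotherm the main figure and move the densities to the supplement. Calcium can keep its water shell while sitting as deep as a bound ion, so the loss of direct coordination under NBFIX may barely show in your draft.

1. Confirm in both models that the first Ca–O radial distribution minimum is near 0.325 nm.
2. Frame by frame, tally ions within that periodic distance of at least one phosphate or ester carbonyl oxygen. Never tally an ion twice.
3. Divide the average by 200.
4. Plot this against 55.5 M times the calcium-to-water ratio in the most distant solvent. Nominal concentrations ignore depletion by binding.
5. Add experimental values if available, and verify that ions attach and detach many times.

Expect substantially fewer bound ions with NBFIX. To test whether that is underbinding, compute S = ⟨3cos²θ − 1⟩/2 for the headgroup α and β C–H bonds, where θ is measured from the bilayer normal. Compare the changes from your salt-free runs with NMR at equal bulk concentration.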